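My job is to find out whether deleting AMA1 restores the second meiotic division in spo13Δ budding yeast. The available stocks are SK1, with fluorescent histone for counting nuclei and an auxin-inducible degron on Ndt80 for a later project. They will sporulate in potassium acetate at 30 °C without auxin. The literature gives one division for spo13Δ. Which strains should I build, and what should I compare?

One protein in these stocks is modified for reasons unrelated to my question, yet it belongs to the circuit I am probing. Modifying a protein can reduce its amount. A healthy cell may have plenty to spare while a mutant responds sharply to the loss, so the same alteration can do different things in different genotypes.

Here Ndt80 induces Ama1, and Ama1 promotes Ndt80 destruction. The degron alone can lower Ndt80 about tenfold, needing neither auxin nor the receptor TIR1. Otherwise normal cells barely show it, but around half of spo13Δ cells can then divide twice. Measured against the literature, my double mutant would give the AMA1 deletion credit for the tag's work.

So I will count the tag as a third mutation. I need wild type, spo13Δ, ama1Δ and the double mutant, each tagged and untagged, starting with the untagged double and tagged spo13Δ. I will blot uninduced cultures at matched stages with an antibody against Ndt80 itself, since an anti-tag antibody would miss my reference.

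Within each background, using independent cultures, I will subtract the fraction of spo13Δ cells dividing twice from the fraction in the double mutant. Rescue in tagged spo13Δ makes the tag a suppressor, and rescue needing both changes is a joint effect. I will credit the deletion alone only if it rescues with untagged Ndt80.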